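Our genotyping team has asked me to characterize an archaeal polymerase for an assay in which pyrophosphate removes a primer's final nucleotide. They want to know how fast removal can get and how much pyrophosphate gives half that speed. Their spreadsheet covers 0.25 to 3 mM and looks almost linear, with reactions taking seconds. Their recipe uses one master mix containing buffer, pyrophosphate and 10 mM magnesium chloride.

That master mix has to be split, because beyond about 5 mM its pyrophosphate would drop out while standing. If magnesium arrives last, as the trigger, I get perhaps half a minute of clear solution. I'll try 6 and 9 mM, quenching before any haze.

Chelation calculations will forecast a slump, but rates can keep following a hyperbola when a slower step, such as dNTP release, sets the pace. I won't apply an occupancy factor automatically.

I'm borrowing from a single polymerase studied cold, so I'll clock haze at our temperature and check 9 mM with additional magnesium.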